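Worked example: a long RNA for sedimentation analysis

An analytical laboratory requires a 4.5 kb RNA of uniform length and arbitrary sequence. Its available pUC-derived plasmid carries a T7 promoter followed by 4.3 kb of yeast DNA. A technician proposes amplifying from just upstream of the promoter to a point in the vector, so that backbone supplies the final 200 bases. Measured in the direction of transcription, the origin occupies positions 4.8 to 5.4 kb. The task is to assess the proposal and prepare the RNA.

Whenever backbone contributes to a T7 transcript, check whether the polymerase will enter the replication origin. A pUC-type origin can act as an unannotated terminator, cutting short roughly half the transcripts that reach it. Here the template ends at 4.5 kb and the origin begins at 4.8 kb. The amplicon contains none of it, so the proposal is sound and needs no additional insert or alternative source of DNA.

Proceed with an ordinary run-off preparation.

1. Choose a forward primer upstream of the existing promoter, so that the whole promoter is copied. The primer needs no promoter tail, and the product should contain only one T7 promoter.
2. Position the reverse primer so that its 5′ end lies 4.5 kb from the transcription start. This sets the end of the RNA.
3. Amplify with a proofreading polymerase and very little plasmid, since circular DNA carried into the transcription reaction can also serve as a template.
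4. Confirm on an agarose gel that there is a single amplicon of the expected size, and purify it.
5. Set up a small T7 reaction under RNase-free conditions, following the enzyme supplier's instructions. Afterward, remove the template with DNase and clean up the RNA.
6. Run the product on a denaturing gel with RNA markers that bracket 4.5 kb. This is routine for any new template, because insert DNA can contain stops and long RNA is easily degraded.
7. If the gel shows one sharp band of the right length, scale up under the same conditions, measure the concentration, and freeze the RNA in aliquots.

The 200 bases of vector are no reason to alter this procedure. They lie wholly ahead of the origin, and the laboratory has no requirement for a particular sequence, so the technician can order the primers as planned.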